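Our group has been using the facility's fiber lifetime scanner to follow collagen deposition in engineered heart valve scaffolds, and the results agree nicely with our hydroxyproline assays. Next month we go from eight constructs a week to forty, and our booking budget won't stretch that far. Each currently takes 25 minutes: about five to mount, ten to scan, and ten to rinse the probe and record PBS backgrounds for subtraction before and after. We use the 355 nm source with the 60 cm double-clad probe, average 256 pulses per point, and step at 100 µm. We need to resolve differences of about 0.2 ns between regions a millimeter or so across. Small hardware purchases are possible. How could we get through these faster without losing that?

Step at 250 µm and stop taking backgrounds for every construct. Keeping 256 pulses preserves your precision per point, with about 16 points per square millimeter and a scan under two minutes.

Record PBS at the start, the end and every tenth construct, with a quick rinse between samples. Your existing before and after pairs will show whether that's safe. A probe of about 2 m may remove the need for subtraction altogether. With a germanium-doped core, fiber fluorescence comes mainly from the launch end, so delaying the sample signal by 20 ns instead of your present 6 ns should let you gate it out. Recalibrate timing with a known dye, and keep subtracting unless PBS is flat inside the gate.

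Buy a second holder and mount while scanning, or several to premount in PBS, and you should approach five minutes each. First run three constructs both ways, checking that regional differences agree within about 0.05 ns.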